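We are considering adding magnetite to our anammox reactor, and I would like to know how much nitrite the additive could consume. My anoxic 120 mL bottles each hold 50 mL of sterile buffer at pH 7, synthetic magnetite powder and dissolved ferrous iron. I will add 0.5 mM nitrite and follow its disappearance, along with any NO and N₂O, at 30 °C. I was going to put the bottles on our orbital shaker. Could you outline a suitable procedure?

Go ahead with the shaker. The time to avoid it is when you assay dilute anammox extract with ascorbate and a phenazine mediator. Limited evidence suggests that agitation lowers activity there, and a thin liquid layer under a large headspace should lose its NO without help. Your bottles hold a synthetic mineral in sterile buffer, so they have no enzyme activity to protect. They are ordinary slurry reactions, in which mixing keeps the particle surfaces supplied with nitrite.

1. Prepare at least three bottles with identical mineral loading and ferrous iron concentration. Add controls lacking magnetite, lacking both forms of iron, and lacking nitrite. These reveal reaction with dissolved iron, background nitrite loss and background gas, respectively.
2. Flush the headspaces with helium and check the seals, because oxygen will oxidize the ferrous iron.
3. Bring everything to 30 °C on the shaker. Choose a speed that keeps the powder suspended, record it, and use it for all bottles. Avoid magnetic stir bars, which collect magnetite.
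4. Inject anoxic nitrite stock to 0.5 mM and take a starting sample immediately.
5. Sample frequently on the first day, then adjust the intervals to the pace of depletion. Withdraw well-mixed slurry so that the solids concentration stays constant.
6. Filter samples without admitting air and measure nitrite promptly. Check recovery with a nitrite spike, since dissolved iron can interfere. Follow pH and ferrous iron too.
7. Measure headspace NO and N₂O, using Henry's law to account for the dissolved portions.
8. Fit the initial linear decline in nitrite and subtract the rate in the bottles without magnetite. Divide the difference, in µM per hour, by the mineral loading in g/L.

The result is the extra nitrite consumption due to magnetite, in µmol per gram per hour, under your buffer conditions.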